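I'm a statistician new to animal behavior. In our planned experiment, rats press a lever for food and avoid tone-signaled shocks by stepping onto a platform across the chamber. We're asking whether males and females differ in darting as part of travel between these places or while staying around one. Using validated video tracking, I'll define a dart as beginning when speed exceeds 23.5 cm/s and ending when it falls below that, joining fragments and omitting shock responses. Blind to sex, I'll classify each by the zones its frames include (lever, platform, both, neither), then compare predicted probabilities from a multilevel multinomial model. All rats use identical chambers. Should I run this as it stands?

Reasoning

What could distort this comparison? Tracking error, fragmented runs and shock reactions come to mind, but you have handled those. Identical chambers and blind scoring remove two more worries. A multilevel model can handle repeated darts from each rat.

So do a dart's frames show where the rat came from and went? I need rough sizes. A typical operant chamber is about 30 cm across, and a rat's body is around 20 cm long. Its center might move only 15 to 20 cm between lever and platform. It may start and finish just a few centimeters inside each zone.

How much of that trip falls below 23.5 cm/s? Suppose the rat accelerates from rest at 50 to 100 cm/s². It covers about 3 to 6 cm before reaching threshold. Braking takes a similar distance. These accelerations are guesses, but they would remove a third or more of the path. The missing parts are the ends, which are what identify a trip. A real crossing could therefore be scored as lever, platform or neither. Joining fragments won't restore those ends.

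Would that cancel between sexes? I can't assume so. Adult males are larger, which shifts where their centers rest relative to zone edges. A rat that accelerates sharply also crosses threshold closer to its origin. The same journeys could thus receive different labels, and the model would report a sex difference in the kind of darting.

I would change the classification before running this. I'm fairly confident it undercounts travel, though less sure how much it biases the sex comparison. Keep 23.5 cm/s to detect darts. Then extend each one backward and forward to where the rat is nearly still, and classify that whole movement by its origin and destination. Before fixing the stillness cutoff, check the labels against some pilot video from both sexes.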